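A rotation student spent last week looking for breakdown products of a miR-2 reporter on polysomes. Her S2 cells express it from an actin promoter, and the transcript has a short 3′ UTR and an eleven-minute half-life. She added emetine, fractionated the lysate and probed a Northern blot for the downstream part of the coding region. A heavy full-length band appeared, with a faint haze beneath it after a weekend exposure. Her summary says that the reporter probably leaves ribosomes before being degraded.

Blots like this arise when a promoter keeps delivering fresh transcripts while decay intermediates exist only briefly. Most molecules caught at harvest are intact, even if every one will eventually be degraded on ribosomes. Her result therefore leaves the question open, and a longer exposure would not change the proportions.

She needs to let the existing transcripts age without replacement. I would give actinomycin D at 5 µg/mL for eleven minutes, matching the half-life, and then add emetine on top at 100 µg/mL for ten minutes before lysis. She should expect the wait to cost about half the full-length signal, with fragments making up more of what remains. No nuclease knockdown or new construct is required.

The best interval is not well established, so a five-minute version and her original treatment belong in the same run. She should also check that the absorbance profiles match and add an upstream probe. If shorter polysomal species appear with the downstream probe alone, and largely vanish when the miR-2 site is mutated, her conclusion will need revising.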